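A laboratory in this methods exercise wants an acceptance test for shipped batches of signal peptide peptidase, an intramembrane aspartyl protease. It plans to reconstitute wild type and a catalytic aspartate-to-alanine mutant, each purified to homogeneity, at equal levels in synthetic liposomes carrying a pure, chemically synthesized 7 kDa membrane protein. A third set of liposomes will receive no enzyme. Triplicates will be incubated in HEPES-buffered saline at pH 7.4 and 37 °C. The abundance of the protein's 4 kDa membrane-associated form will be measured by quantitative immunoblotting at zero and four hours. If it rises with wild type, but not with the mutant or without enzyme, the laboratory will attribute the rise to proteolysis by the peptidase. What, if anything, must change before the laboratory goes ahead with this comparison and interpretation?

We should ask what else could make the 4 kDa form rise only with wild type. In cells, more of a fragment could reflect altered synthesis, trafficking or slower degradation. Here we have a chemically synthesized substrate in synthetic liposomes, with no machinery for any of those, so new 4 kDa material has to come from the 7 kDa protein we supplied.

Could the substrate break down by itself over four hours at 37 °C? We would see that without enzyme, and any shortened material left over from synthesis would appear at time zero. A contaminating protease is another candidate, but both preparations are homogeneous, and a trace contaminant would have to accompany wild type while missing the point mutant. That leaves little room for it.

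We might also wonder whether adding a membrane protein disturbs the bilayer or changes fragment recovery, but the mutant is present at the same level. Even if it bound substrate differently, binding alone would not generate a smaller species on a denaturing gel. And although small hydrophobic peptides can transfer poorly, that would weaken the signal in all sets, rather than create a time-dependent rise in one.

Might the enzyme need something we have left out? Signal peptide peptidase, unlike gamma-secretase, works without partner subunits. An unsuitable lipid mixture, unfavorable orientation or release of product from the membrane could reduce the signal, but none would undermine a positive result. Nor do we need the exact cleavage site, since we are claiming only proteolysis.

Nothing needs to change. We can run the comparison as planned and, if the 4 kDa form rises with wild type alone, attribute it to proteolysis by the peptidase with high confidence.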